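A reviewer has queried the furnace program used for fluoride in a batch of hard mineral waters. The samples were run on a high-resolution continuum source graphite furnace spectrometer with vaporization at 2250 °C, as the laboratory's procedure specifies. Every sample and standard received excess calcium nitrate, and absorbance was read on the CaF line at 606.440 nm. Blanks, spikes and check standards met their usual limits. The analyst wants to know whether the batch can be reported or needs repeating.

A molecular absorption signal counts only the fluorine that ends up in the molecule being observed, and temperature affects which metals are available to bind it. This causes trouble when the target is GaF. That molecule forms efficiently by about 1300 °C, and heating to 1600 °C can let calcium divert roughly a fifth of the fluorine, probably into CaF. Phosphate overlap near 211.248 nm worsens as well. In that assay, the remedy is to vaporize only just above the temperature of maximum signal.

Here, however, the measured molecule is CaF. Calcium is the reagent, supplied in excess to samples and standards alike, so its reaction with fluorine produces the wanted signal. That reaction needs a much hotter furnace, and the GaF temperatures do not apply. Cooling to 1300 °C would sacrifice the response.

Keep the established program. Subtract the blank from each integrated absorbance, read the concentration from the calibration line within its linear range, and apply any dilution factor. Since the routine controls passed, report the batch without repeating it.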